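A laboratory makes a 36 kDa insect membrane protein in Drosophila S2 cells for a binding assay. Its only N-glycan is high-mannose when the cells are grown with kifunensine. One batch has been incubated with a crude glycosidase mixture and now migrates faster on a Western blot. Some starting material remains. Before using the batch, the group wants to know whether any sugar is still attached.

**Which controls does the blot need, and why?**

It needs complete, separate Endo H and PNGase F digests of the starting material, run side by side as narrow bands, with the batch next to the PNGase F lane. Faster migration alone could reflect partial trimming. The controls carry one GlcNAc and no sugar respectively, so they test whether the gel resolves the last residue.

**Must those controls co-migrate, given that they differ by about 0.6% in mass?**

No. Detergent binding, conformation and charge also affect migration, and the Endo H product of a membrane protein this size can sit visibly higher despite its mere 0.2 kDa excess. The evidence is narrow, so the group should verify the gap on repeated gels.

**What follows if the batch lines up with the PNGase F control?**

If the controls separate, the match supports complete removal, whereas a slightly higher band would suggest leftover sugar. If the controls overlap, the match cannot distinguish one sugar from none, and the batch needs another analysis, such as mass spectrometry.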